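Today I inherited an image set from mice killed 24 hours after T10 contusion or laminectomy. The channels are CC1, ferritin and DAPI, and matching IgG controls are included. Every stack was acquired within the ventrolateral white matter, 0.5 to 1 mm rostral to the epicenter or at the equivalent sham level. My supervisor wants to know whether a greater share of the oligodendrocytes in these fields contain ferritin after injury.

What CC1 identifies in a freshly contused cord depends on where the cells lie. In grey matter near the lesion, neurons can become CC1-positive by 24 hours, and their proteins can be mistaken for an oligodendrocyte response. Cells there need an independent lineage marker such as SOX10.

My time point and distance fit that circumstance, but all my stacks come from ventrolateral white matter. The grey matter neuronal cell bodies that cause the confusion are outside these fields, and CC1 remains usable in injured white matter. I can run the ordinary analysis with the channels I have.

1. I'll have the filenames coded so that I score blind, and confirm that acquisition settings and sampling levels match between groups.
2. I'll set background thresholds with help from the IgG controls and apply the same rules to every stack.
3. With the ferritin channel hidden, I'll mark each CC1-positive cell body surrounding a DAPI-stained nucleus as an oligodendrocyte. That keeps ferritin brightness from influencing which cells I pick.
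4. I'll then score ferritin within those cell bodies in individual optical planes, so that signal from a cell above or below isn't included.
5. For each mouse, I'll divide the number of double-positive cells by the number of CC1-positive cells. I'll record CC1 cell density too, since cell loss can shift a proportion.
6. I'll compare injured and sham groups with the mouse as the experimental unit, giving the difference and its confidence interval.

If the share rises, I'll report that more of the oligodendrocytes in ventrolateral white matter are ferritin-positive one day after injury. Whatever the outcome, the wording will name the region sampled. No further staining is needed to answer my supervisor's question, so I can start coding the files this afternoon.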